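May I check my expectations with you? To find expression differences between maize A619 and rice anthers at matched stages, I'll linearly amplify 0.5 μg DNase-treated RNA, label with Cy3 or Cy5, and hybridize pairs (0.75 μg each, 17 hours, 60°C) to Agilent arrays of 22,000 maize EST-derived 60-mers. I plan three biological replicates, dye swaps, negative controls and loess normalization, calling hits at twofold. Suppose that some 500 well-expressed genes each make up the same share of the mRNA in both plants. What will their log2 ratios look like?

Equal abundance gives equal signal only if both targets bind the probe equally well. These probes match maize, whereas rice orthologues are roughly 80 to 90% identical in conserved coding regions and much less so in the untranslated regions common in ESTs. A typical 60-mer therefore meets six to twelve mismatches in rice, often more. A handful can halve the signal at 60°C, so the effect readily reaches the twofold cutoff. A619 polymorphisms are minor by comparison.

Dye swaps and replicates preserve this bias because it follows the sequence. Loess removes the average maize advantage at each intensity, but cannot correct individual probes.

The 500 log2 ratios will therefore not cluster tightly at zero. Before normalization, maize-over-rice values will be mostly positive, often by one to several units. Afterwards they will be nearer zero on average but broadly and reproducibly scattered, with divergent genes appearing higher in maize and the best-conserved genes falsely appearing higher in rice. A substantial fraction, plausibly hundreds, could pass twofold despite equal expression. RNA sequencing with orthologue comparison would be the better method. If arrays are retained, analysis should be restricted to probes nearly identical in both species, ideally checked by genomic DNA hybridization.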